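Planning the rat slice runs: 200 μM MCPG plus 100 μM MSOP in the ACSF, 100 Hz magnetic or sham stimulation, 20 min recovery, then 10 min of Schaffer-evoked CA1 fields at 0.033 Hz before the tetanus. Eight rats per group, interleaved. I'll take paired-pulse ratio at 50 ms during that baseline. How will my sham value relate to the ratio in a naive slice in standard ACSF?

The paired-pulse ratio at 50 ms mainly reflects residual presynaptic calcium and initial release probability. A sham slice differs from a naive one in its exposure to the antagonists and in its handling, so the question is whether either changes release.

MCPG blocks group I and II metabotropic glutamate receptors, and MSOP blocks group III. If presynaptic receptors were tonically suppressing release, blocking them would enlarge the first response and lower the ratio. That would require appreciable receptor occupancy at rest. In a healthy slice, however, uptake keeps ambient glutamate low, and the main group III autoreceptor at mature Schaffer terminals, mGluR7, has very low glutamate affinity. Group II receptors contribute little to presynaptic inhibition in this pathway. One pair every 30 seconds allows no glutamate accumulation between trials, and a single pulse is unlikely to recruit much autoinhibition of the second. Any drug effect should therefore be smaller than ordinary variation between slices. The blockers could matter more during the tetanus, when glutamate builds up, but the ratio is collected before then.

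Handling is also unlikely to leave a difference. Sham treatment supplies no conditioning stimulus, and 20 minutes of recovery followed by a stable 10-minute baseline should be enough for minor mechanical or temperature disturbances to settle.

The sham ratio should therefore be essentially the same as that of a naive slice in standard ACSF, showing ordinary facilitation of roughly 1.4 to 1.8 at matched age, temperature, divalent ion concentrations and stimulus strength. It is a reasonable stand-in for the naive baseline ratio, although that equivalence does not automatically extend to the potentiation measured afterwards.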